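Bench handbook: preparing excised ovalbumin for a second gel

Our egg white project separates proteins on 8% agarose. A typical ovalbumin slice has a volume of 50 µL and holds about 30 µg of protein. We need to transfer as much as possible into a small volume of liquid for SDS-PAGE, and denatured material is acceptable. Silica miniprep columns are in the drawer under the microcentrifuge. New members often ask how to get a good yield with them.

The natural first attempt is the DNA gel extraction protocol. It yields little, apparently because protein binds and then will not elute.

1. Add 500 µL of 7.5 M NaI and 200 µL of 3.75 M NaCl. The resulting 5 M and 1 M promote binding, and agarose stays below the 0.8% limit.
2. **Add 7.5 µL of fresh β-mercaptoethanol, about 1%, before heating.** This matters most, possibly because it prevents oxidative crosslinking. Reductant in the eluent alone is insufficient.
3. Adjust to just below pH 5, which modestly helps any small proteins bind.
4. Heat only until dissolved, to limit damage, and spin through in portions.
5. Rinse with absolute ethanol, because 70% ethanol and water remove protein.
6. Elute with 0.1% SDS in 20 mM Tris, pH 8, because Tris alone fails.

Expect roughly three quarters back. The reductant's exact benefit is uncertain, so on first use run a control without it. Compare equal proportions of input, desalted flow-through, rinse and eluate against input dilutions.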